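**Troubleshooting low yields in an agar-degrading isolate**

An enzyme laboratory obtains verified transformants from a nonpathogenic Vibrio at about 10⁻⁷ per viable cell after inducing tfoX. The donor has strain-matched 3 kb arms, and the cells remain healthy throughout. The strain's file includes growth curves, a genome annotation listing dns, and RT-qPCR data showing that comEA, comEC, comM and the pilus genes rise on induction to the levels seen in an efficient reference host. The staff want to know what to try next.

Most workers would first investigate the extracellular nuclease Dns, and here that is the right choice. Weak transformation under tfoX sometimes reflects a shortage of the second regulator, QstR, and then calls for expressing both together. That shortage, however, leaves comEA, comEC and comM poorly induced. All three respond normally in this isolate, so attention can pass directly to survival of the donor DNA.

1. Grow and induce the isolate as for transformation. Incubate donor DNA with the cell suspension and with its cell-free supernatant, alongside a sterile medium control. Sample over the normal incubation period and run the samples on an agarose gel. Smearing or loss of the band, especially in supernatant, indicates nuclease activity.

2. If the donor is degraded, delete dns. The existing low frequency may suffice to recover a marked replacement, and conjugation with allelic exchange is an alternative. Verify the deletion by PCR and sequencing.

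3. Repeat the gel assay with the mutant to see whether the donor now lasts longer.

4. Transform parent and mutant side by side under tfoX induction, using 300 ng of the same donor and a marker that neither already carries. Include independent cultures, controls without DNA and the efficient reference host.

5. Divide resistant colonies by viable cells, allowing for dilution, and compare the frequencies on a log scale. Report any zero as less than one divided by the viable cells screened.

6. Confirm that the mutant still grows and produces its enzyme adequately. If several simultaneous edits are planned, also measure co-transformation of an unselected change.

Normal transcription makes Dns a reasonable suspect without proving it responsible, and the size of any benefit depends on the strain. If the donor survives but transformation remains rare, the laboratory should check the donor design at a second locus and consider another host.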